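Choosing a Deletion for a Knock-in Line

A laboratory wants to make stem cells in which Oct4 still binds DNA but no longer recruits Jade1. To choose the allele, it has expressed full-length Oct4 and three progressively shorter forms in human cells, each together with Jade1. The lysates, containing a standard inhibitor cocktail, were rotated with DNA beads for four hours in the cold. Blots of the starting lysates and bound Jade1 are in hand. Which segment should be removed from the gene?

Before choosing, establish that each construct survives binding. Standard cocktails inhibit the proteasome poorly, so a truncation can disappear even in cold lysate, making a dispensable segment look essential. Repeat with fresh MG-132 at 20 µg/mL added to every lysate and binding buffer. Evidence for this dose is thin, so blot whole reactions, beads included, before and after incubation, and require nearly unchanged signals. Use the dimer-binding MORE site, which favors Jade1 recruitment. Because constructs can alter Jade1 abundance, rank deletions by bound Jade1 divided by input Jade1, at similar Oct4 recovery.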